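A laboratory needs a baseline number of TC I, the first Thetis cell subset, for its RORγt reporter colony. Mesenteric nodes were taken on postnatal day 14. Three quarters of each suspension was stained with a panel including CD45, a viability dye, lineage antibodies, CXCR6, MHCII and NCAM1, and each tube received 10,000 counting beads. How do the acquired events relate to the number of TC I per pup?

Suppose the suspension contains T cells of this subset. Staining takes 0.75T. The cytometer samples cells and beads in equal proportion, so acquiring B beads means recording E = 0.75T × B ÷ 10,000 TC I events.

Conventional analysis adds another filter by demanding RORγt signal, leaving only qE events, where q is the share above threshold. Because TC I are the dimmest Thetis subset for RORγt, q is roughly 0.5–0.6 here. Beads cannot correct that loss. Nor is q a dependable constant, since the estimate rests on one reporter, age and site. Substituting a RORγt fate label still omits most of the lost cells.

The solution is to observe E directly. Define it as all viable CD45+ singlets that lack lineage markers and CXCR6, are high for MHCII and express NCAM1, at any reporter intensity. Rearranging gives:

T = E × (10,000 ÷ B) ÷ 0.75.

Finally, measure q inside this population against a reporter-free pup. A value near one suggests that a RORγt filter remains upstream.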